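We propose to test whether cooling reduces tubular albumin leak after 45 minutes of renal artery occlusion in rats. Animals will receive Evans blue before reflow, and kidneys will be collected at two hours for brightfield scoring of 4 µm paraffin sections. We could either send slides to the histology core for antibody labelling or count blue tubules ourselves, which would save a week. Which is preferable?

Review: The quicker option assumes that a marker conspicuous in an intact organ remains visible in a few micrometres of it. Where that assumption fails, a blank field gets recorded as absence. Reduced optical depth and washout during embedding are both plausible reasons, though neither has been tested here.

In this model, leaked Evans blue can be invisible on the slide even at 50 mg/kg, with or without counterstain. The evidence is qualitative, but the consequence would be serious. Warm and cooled kidneys could both score near zero, and you would dismiss cooling as useless. Because the vessels stay blue, the method would even appear to have worked.

Spend the week, and map leak by albumin immunohistochemistry. Ask the core to start with rabbit monoclonal anti-albumin at 1:1000 in 10% goat serum overnight at 4 °C, followed by peroxidase secondary at 1:400 for 50 minutes and diaminobenzidine (DAB) for five. They should quench endogenous peroxidase and run no-primary and DAB-only controls on injured tissue, since trapped hemoglobin develops DAB. Report the percentage of tubules with brown lumens or diffusely brown cytoplasm in each zone. Keep the dye for photographing gross leak and for tracing returning blood on adjacent unstained sections.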